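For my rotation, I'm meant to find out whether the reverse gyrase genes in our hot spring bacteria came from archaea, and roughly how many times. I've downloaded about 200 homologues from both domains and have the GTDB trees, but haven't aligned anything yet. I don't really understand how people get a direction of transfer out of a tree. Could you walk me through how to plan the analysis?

Direction comes from nesting. In a rooted tree, a bacterial clade sitting inside several successive archaeal lineages suggests transfer from archaea. Each separate, well-supported bacterial clade is a candidate acquisition.

First keep sequences with both the helicase and topoisomerase domains, which excludes ordinary topoisomerases. Align with MAFFT L-INS-i, trim with trimAl, and run IQ-TREE with `-m MFP -B 1000`. Colour tips by domain in iTOL, looking for support of at least 95.

The root is the weak point, so compare midpoint and minimal ancestor deviation rooting. If the domains form two separate clades, nesting cannot establish direction.

To count events, reconcile the bootstrap trees with your pruned, joined GTDB trees using ALE. Report a range, since later transfers between bacteria can spread a single import widely.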